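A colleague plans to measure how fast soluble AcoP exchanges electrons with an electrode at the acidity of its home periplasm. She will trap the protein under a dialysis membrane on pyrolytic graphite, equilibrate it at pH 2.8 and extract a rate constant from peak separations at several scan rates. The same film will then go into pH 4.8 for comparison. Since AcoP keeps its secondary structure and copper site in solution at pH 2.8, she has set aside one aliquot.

A rate fitted to whatever remains at pH 2.8 could pass off a failing signal as slow electron transfer. AcoP gives a wave on graphite at pH 4.8 but largely loses it at pH 3.5 or lower, despite its stability in solution. Her comparison is also at risk because, on anecdotal evidence, a film exposed to about pH 3.5 does not regain its wave at pH 4.8. A structural change on the surface is the likely cause, although an unproductive orientation is possible. A missing wave would not prove the protein inactive.

She should reverse the order and establish where this protein works on this surface.

1. Record a stable wave at pH 4.8 and complete the whole scan-rate series there, before the film meets stronger acid.
2. Prepare a control film that gets the same transfers and waiting times, always at pH 4.8. This shows what handling alone costs.
3. Expose the test film to the lower pH and scan, leaving the most acidic condition until last.
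4. Return it to pH 4.8 and rescan over time. Reuse it only if its signal recovers to match the control.
5. If an extra loss persists, use a fresh film for each pH, descending in small steps. Fit rates only where the wave stays stable.

For a response at native acidity, she can preincubate AcoP with cytochrome c4, at 100 μM each for 12 hours at pH 4.8, trap both on graphite and scan at 2 mV/s at pH 2.8. That gives a mediated reduction peak, however, and her analysis needs AcoP's own reversible wave.

She should measure the rate at pH 4.8 and state that this lies above the physiological pH of 2.5–3.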